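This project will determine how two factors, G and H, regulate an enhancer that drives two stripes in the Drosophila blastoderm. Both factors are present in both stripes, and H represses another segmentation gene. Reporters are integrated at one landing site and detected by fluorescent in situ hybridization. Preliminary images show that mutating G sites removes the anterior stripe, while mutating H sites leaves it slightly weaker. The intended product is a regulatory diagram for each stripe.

A quick reading would label both factors activators, missing the possibility that H is a strong repressor held inactive by G. We will therefore assign no roles until a reporter with both mutations has been scored.

All four genotypes will share a staining batch. Each stripe will be normalized separately to a co-stained reference. We define D1 as H mutant minus wild type and D2 as double minus G mutant.

Clearly positive D2 with near-zero or slightly negative D1 will indicate counter-repression, without ruling out additional activation by G. Two positive values will indicate ordinary repression. Absent rescue, G will remain a candidate activator that might counter an untested repressor.

To assess directness, we will misexpress H ventrally with every reporter. Exposed minus unexposed normalized peak intensity will be compared with control embryos by rank test, aiming for 10 to 25 embryos per group. Counter-repression predicts repression in the G mutant that vanishes in the double. A persisting response is probably indirect.

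A broadened stripe will prompt rechecking of overlapping sites. Conclusions will refer to sequences pending independent protein identification.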